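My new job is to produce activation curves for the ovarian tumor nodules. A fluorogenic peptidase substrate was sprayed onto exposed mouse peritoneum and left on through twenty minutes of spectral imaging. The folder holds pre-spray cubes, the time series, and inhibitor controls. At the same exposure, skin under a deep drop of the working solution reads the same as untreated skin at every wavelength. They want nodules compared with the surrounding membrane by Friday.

Unreacted substrate is still in the field, so could I be counting it as product? That happens when intact probe has a glow of its own, and if its spectrum is distinct, I would fit it separately. Here even a deep drop adds nothing to the skin reading, so there is no intact emission to fit.

I'll unmix as usual with product, autofluorescence, and stage spectra. Then I'll subtract each region's pre-spray product signal, divide by area, and plot the time courses beside the inhibitor controls.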